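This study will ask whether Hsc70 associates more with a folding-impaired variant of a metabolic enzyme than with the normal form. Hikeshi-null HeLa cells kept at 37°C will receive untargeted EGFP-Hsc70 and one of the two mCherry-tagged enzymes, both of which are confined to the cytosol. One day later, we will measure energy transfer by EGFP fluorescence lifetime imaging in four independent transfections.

We will analyse the untargeted fusion in the usual way. Hikeshi loss would change our choice if we were testing repression of HSF1, since in these cells EGFP-Hsc70 increases heat-shock luciferase output and suppresses it only when equipped for nuclear import. Here both clients are cytosolic, so the overexpressed chaperone already has access to them.

For each cell, we will outline the cytoplasm and fit the donor lifetime. Transfer efficiency will equal one minus the ratio of the lifetime with acceptor to the lifetime in donor-only cells. Cells expressing EGFP-Hsc70 with free mCherry will define the background from chance proximity. The two enzyme forms will be compared over matched ranges of donor and acceptor expression, because abundance affects transfer.

Cell values will be averaged within each transfection, giving four paired comparisons. We will retain the construct without a localization tag, and take consistently higher transfer with the variant, above the free-mCherry background, as support for greater association with Hsc70.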